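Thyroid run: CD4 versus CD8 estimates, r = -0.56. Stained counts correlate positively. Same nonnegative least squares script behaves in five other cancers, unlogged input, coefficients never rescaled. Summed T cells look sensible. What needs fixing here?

Most likely, a few signature genes are extremely expressed in your thyroid tumors. They dominate the squared error, so the fit trades signal between the similar CD4 and CD8 columns while their sum holds. Trimming the reference's top genes can miss them.

Find each tumor's most expressed signature gene, remove that whole set from every tumor and the reference, and refit. Repeat until Pearson r exceeds -0.3, a rough cutoff. Record the removed genes, checking that few were lost and discriminating markers remain.

If that fails, plot CD8A and CD8B against helper-associated genes such as CD40LG. A positive relationship, matching the stains, implicates the fit. Then bootstrap the signature genes about 200 times. If CD4 and CD8 swap within a tumor, the split is poorly determined. If it is stable, inspect gene residuals for interference from thyroid cells, macrophages, which express CD4, or B cell rich thyroiditis.

For an unstable split, check that the discriminating genes are adequately expressed, restore any lost to expression filtering or identifier matching, and weight genes so that abundant shared transcripts don't dominate. For interference, remove the offending genes or add the missing populations, ideally from a thyroid single-cell reference.

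Judge the revision against stained cases you didn't use for tuning, since reaching a correlation you selected for doesn't prove accuracy. If the split still fails, report total T cells and take the subsets from staining.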